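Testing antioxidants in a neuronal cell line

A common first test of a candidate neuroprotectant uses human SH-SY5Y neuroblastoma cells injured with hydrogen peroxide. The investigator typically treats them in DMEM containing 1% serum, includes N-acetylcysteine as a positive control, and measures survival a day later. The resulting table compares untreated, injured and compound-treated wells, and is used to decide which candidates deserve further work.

Such a table depends on the medium. Carnosic acid can appear useless in low-serum DMEM yet protect strongly in Neurobasal, even without pretreatment. N-acetylcysteine acts in both, so a screen can pass its control and still miss a protectant. Medium should therefore be an experimental factor.

Begin with six days of differentiation in 10 µM retinoic acid. One day before treatment, change to serum-free, phenol red-free Neurobasal-A supplemented with 0.4% antioxidant-free B27 and antibiotics. Maintain parallel cultures in high-glucose DMEM with 1% serum. Where only one medium is affordable, choose Neurobasal.

Next, titrate peroxide in each, expecting roughly double the viability loss in Neurobasal. Include doses that injure equally, since severe injury offers more scope for rescue. Assess compound toxicity for every medium and differentiation state, as a dose tolerated in one may kill in another.

Deliver closely spaced concentrations together with peroxide for 24 hours, because protective windows are narrow. Use 1 mM N-acetylcysteine and, as the medium-sensitive reference, 5 µM carnosic acid. Measure WST-1 and LDH with cell-free interference controls, then calculate within each medium:

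Percent protection = 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone).

Report confidence intervals, and base any claim that the media differ on the compound-by-medium interaction. A DMEM-only negative means "no protection detected in this medium at this injury level" and calls for a Neurobasal retest before timing is changed or the candidate dropped. If carnosic acid also fails there, review its stock and the injury level.

The evidence is limited to one laboratory and one responsive compound. The cause could lie in basal medium, serum, supplement or injury severity. Neurobasal is not known to predict animal results better, and either medium can miss compounds with some activity in primary neurons, such as edaravone and ebselen. Confine conclusions to the cells, medium and insult tested.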